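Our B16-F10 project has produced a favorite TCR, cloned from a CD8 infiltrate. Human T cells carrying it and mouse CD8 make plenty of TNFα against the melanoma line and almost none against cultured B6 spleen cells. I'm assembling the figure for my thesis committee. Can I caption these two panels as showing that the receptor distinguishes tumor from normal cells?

Measure degranulation before writing that caption. Spleen cells can provoke a clear CD107a response with almost no TNFα, probably because they offer too little antigen for much cytokine production. Repeat the coculture with labeled anti-human CD107a present throughout, add brefeldin A and monensin after one hour, and read both markers at five. Take the higher of your medium and irrelevant-TCR controls as background. CD107a reproducibly three control standard deviations above that means self-reactivity, whatever TNFα shows. Even a provisional specificity claim needs both markers negative and functioning controls.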